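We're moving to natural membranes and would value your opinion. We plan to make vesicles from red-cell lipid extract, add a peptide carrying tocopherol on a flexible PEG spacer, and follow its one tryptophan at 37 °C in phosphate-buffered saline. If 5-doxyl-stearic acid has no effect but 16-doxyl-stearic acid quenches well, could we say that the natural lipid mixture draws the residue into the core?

Your argument has two moving partners but allows only one of them to move. When a detector can migrate toward its target, evidence that they meet is easily misread as evidence that the target has migrated.

You would be crediting the tryptophan with going down when the 16-doxyl group may have come up. In POPC, this pattern can arise from an anchored peptide's water-exposed tryptophan, probably through such snorkeling. The evidence is narrow, and your cholesterol-rich mixture is more ordered, so I can only suspect it here. Still, you risk announcing a lipid-driven insertion that never occurs.

Treat that outcome as giving no depth, and check that both probes incorporate into your vesicles. Then measure acrylamide quenching at 290 nm excitation, with and without vesicles, alongside an untagged peptide. True insertion should greatly reduce the Stern–Volmer constant and will usually shift emission to the blue and brighten it. Continued quenching with a peak around 350 nm would favour exposure. Verify binding independently, using the di-8-ANEPPS 455/525 nm excitation ratio at 670 nm emission, since unattached peptide looks exposed too. Claim insertion only if binding, strong protection and the spectra all support it.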